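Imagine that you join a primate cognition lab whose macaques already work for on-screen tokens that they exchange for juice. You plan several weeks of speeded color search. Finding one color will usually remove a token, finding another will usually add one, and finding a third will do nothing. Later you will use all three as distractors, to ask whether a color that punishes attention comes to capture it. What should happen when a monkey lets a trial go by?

Give a signal that it missed, and leave its tokens alone. You will be tempted to take two tokens away, but then finding the bad color saves a token, and you are rewarding the very attention you set out to punish.

Humans don't need that threat in a single session of color search with 10-cent stakes and negative miss feedback. They flag late, yet get roughly two out of three losing-color trials right. Afterward, that color is no more distracting than a trained neutral one.

We cannot assume the same persistence from a monkey with weeks to discover that skipping pays. So pilot the whole schedule, and chart each animal's accuracy and timeouts by color and block. Look for signs of learning too, such as selective hesitation on the costly color. Keep successful practice equal by always serving the color with the fewest correct responses, and use the trained neutral color as your test baseline.

If the animals quit, first try smaller losses or briefer training. If they show no learning, strengthen the training. If they learn and keep working, move on to the distractor test.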